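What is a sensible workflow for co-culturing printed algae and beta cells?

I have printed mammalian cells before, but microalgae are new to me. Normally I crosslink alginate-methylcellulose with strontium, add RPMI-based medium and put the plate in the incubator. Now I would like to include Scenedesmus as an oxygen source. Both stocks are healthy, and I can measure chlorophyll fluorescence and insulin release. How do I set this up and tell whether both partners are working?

Best answer: Your routine needs a five-minute soak in the algae's TRIS-phosphate (TP) medium between crosslinking and culture. Without it, Scenedesmus can leave the bench looking normal and be dead several days later, even in a medium adjusted to suit both partners. A quick dip leaves most of that problem in place.

1. Prepare TP, swapping its ammonium chloride for 0.75 g/L sodium nitrate to spare the beta cells.
2. Combine three volumes of RPMI with one of TP, keeping serum, supplements and algal trace elements at their full concentrations. Going to half TP costs mammalian viability. Replace penicillin/streptomycin, which damages the algae, with ampicillin at 100 µg/mL.
3. Print the inks close together but barely touching, such as an algal ring around the beta cells. There are tentative signs that contact hurts the algae.
4. Crosslink in 70 mM SrCl₂ for ten minutes and remove the solution.
5. **Straight away, put the entire construct under TP and leave it for five minutes.**
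6. Change to the mixed medium and culture at 37 °C with 5% CO₂. Use red light (590–660 nm, roughly 100 µmol photons/m²/s), because constant white light can kill most beta cells within a day.

Don't let worries about precipitating strontium put you off step 5. Your usual RPMI contains more phosphate than TP does. The mechanism is unknown, so you cannot assume a buffer wash is equivalent.

The benefit is established for only one strain in this mixture. Confirm yours with soaked constructs, unsoaked constructs and algae left in TP. On days one, four and seven, look for greening and calculate Y(II) = (Fm′ − F)/Fm′, with F the steady signal under illumination and Fm′ the maximum under a saturating flash. Soaked algae may take four to seven days to catch up, so measure dissolved oxygen before giving up on them.

Finally, assess beta cell viability with and without the soak. The insulin stimulation index can seem respectable even when most cells have died.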